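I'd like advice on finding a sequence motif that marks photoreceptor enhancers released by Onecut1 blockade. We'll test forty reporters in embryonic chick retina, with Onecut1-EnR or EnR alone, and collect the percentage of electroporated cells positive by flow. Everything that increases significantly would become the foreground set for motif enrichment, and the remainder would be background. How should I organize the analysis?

Your motif will only be as meaningful as the foreground set, and significance alone could fill that set with broadly responding enhancers. The fusion raises several photoreceptor enhancers around 2- to 4-fold, but does likewise for bipolar Chx10. An enhancerless construct stays silent and hides the problem.

Before collecting data, add three enhancers from different unrelated cell types. Use the library's backbone, make sure their signal is countable, and test them under both effectors alongside the forty. Compute each fold change as mean percent positive with fusion over mean with EnR.

If every reference is flat, keep your original rule. If they disagree, test the key candidates with an independent Onecut1 knockdown before trusting their labels. If they rise together, try dividing candidate fold changes by theirs. Confidence intervals wholly above 1 identify stronger responders, which count as specific only if they share the references' background.

Search for motifs in those stronger responders. Enhancers that only keep pace with the references may still be responding for real, so hold them in a separate group, outside both foreground and background.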